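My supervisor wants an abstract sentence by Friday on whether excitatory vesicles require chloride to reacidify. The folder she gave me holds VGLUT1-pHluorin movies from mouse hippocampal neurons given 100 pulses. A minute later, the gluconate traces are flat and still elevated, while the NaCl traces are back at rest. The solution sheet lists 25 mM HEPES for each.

I cannot write "require" yet. Taking chloride away makes the endpoint sensitive to whatever buffer the vesicle swallowed, so even perfectly matched HEPES could produce this difference.

I will book the microscope and run NaCl, gluconate and methanesulfonate at 5 as well as 25 mM HEPES. Alongside endpoints, I need rates, taken from the signal protected against a poststimulus acid quench. Should the elevation disappear with lighter buffering or methanesulfonate, leaving only a slower decay, my sentence will say that chloride hastens reacidification. Evidence for that outcome is slim, so I want to see it myself.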